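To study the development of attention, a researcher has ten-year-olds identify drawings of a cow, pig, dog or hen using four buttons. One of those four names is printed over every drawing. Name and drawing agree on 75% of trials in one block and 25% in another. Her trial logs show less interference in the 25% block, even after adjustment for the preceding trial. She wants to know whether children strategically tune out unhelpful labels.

**1. What would a quick verdict of "strategy" get wrong?**

It could mistake memory for control. The label HEN retrieves whichever button the child last pressed for that label, often several trials ago. Needing that button again speeds responding, and adjusting for the preceding trial misses most such events.

**2. How much could this contribute?**

With congruent proportion p, matches have probability p on congruent trials and (1 − p)/3 otherwise. The gap is two thirds in the 75% block and zero in the other, so expect an interaction of about two thirds of the matching benefit.

**3. How should she test it?**

Before filtering, she should find each label's last appearance within child and block. She codes +0.5 if that response is required now and −0.5 otherwise, then drops first appearances and trials with current, preceding or last-appearance errors. She fits the multilevel congruency-by-block model with and without this code on identical trials. If the interaction disappears, retrieval suffices. A remainder could be control or contingency learning. Published findings are mixed, so only this check will tell her.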